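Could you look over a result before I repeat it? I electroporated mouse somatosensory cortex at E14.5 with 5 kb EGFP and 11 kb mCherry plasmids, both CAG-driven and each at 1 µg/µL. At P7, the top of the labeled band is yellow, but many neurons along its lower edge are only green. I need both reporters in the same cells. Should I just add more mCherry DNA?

More DNA may brighten the red, but the fringe will probably remain until you match plasmid mobility. Dilution would have removed red from the late-born, superficial neurons, and yours have it. More likely, the smaller plasmid traveled farther into the tissue and reached older cells that settle deeper, while the larger stayed near ventricular progenitors that make later neurons.

Rebuild the pair at equal lengths, ideally by moving mCherry into the EGFP backbone. Run both uncut to confirm comparable supercoiling, and handle them cold. Mix them at equal molarity, for example 1 µg/µL each once lengths match, without exceeding about 4 µg/µL total.

Pilot the new pair alongside the old one. Measure soma distances from the pia, compare color groups within each brain, and count animals as replicates. Expect an offset of a few tens of micrometers with the old pair and essentially none with the new. Also swap the old pair's fluorophores, because deep cells are dimmer. These checks matter because the explanation is inferred from expression in few brains.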